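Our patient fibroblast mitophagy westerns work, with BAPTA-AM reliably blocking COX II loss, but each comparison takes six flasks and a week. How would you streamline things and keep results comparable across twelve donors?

I'd keep the western and shrink it to one six-well plate per donor, with each well replacing a flask. Lyse directly in 60 to 80 µL, which should give enough for 10 to 15 µg lanes. First confirm in one donor that the BAPTA-AM effect survives, keeping density and medium depth similar. In that pilot, blot LC3-II with and without bafilomycin, since 10 µM BAPTA-AM may preserve COX II by stalling autophagy generally. If flux falls below vehicle, retest at 2.5 and 5 µM before scaling up.

Bank all donors at similar passage, then run staggered batches of four, mixing patients and controls and including the same reference line. Use one serum lot and single-use drug aliquots, aiming for three independent cultures per donor.

Freeze lysates and blot together, keeping each donor's conditions on one gel with a pooled reference lysate. Normalise COX II to total protein, then to the matching vehicle, and treat donors as your replicates. Drop any time points that no longer affect your conclusions.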